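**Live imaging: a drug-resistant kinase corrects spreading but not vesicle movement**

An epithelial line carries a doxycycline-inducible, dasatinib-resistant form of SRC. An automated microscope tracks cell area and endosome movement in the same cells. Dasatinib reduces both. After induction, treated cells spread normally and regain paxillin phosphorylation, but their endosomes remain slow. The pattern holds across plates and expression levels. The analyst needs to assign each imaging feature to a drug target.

A quick annotation would label endosome movement as unrelated to Src-family kinases, possibly discarding a real branch of their signaling. Dasatinib also inhibits YES, FYN and other relatives, and these stay blocked when resistant SRC is induced. One of them may govern the endosomes. Paxillin is a shared substrate, so its recovery says nothing about jobs that only a relative performs. Imaging more cells cannot settle this either.

**Procedure**

1. Establish which family members the line expresses and which are inhibited at your dose. If SRC is the only one, go straight to other targets.
2. Replace dasatinib with two chemically distinct inhibitors of the whole family, tested separately, and verify inhibition. Slow endosomes with both suggest that a relative is involved.
3. Deplete each expressed member individually, checking that the others keep their normal levels. Score area and endosome movement in the same movies. Give this step the most effort, because it can show spreading following SRC while movement follows another member. Combine knockdowns if none acts alone.
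4. Test a shared upstream regulator. Raising the activity of CSK, which restrains the family, should also slow endosomes if the family is responsible. For treatments that act through a receptor and a regulator, you would deplete each during treatment, but dasatinib binds the kinases directly.
5. Induce a drug-resistant version of the implicated member during dasatinib exposure. Depletion shows that movement needs the protein, whereas this rescue tests whether its inhibition explains the drug's effect.

**Annotation**

Until these checks are done, enter "not restored by SRC; family involvement unresolved." If the inhibitor, depletion and regulator tests agree, list the relative as the probable target, pending rescue. Favor a target outside the family if verified family-wide inhibition leaves movement intact, or if restoring all relevant members still fails. Repeat the assignment for each new cell line.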